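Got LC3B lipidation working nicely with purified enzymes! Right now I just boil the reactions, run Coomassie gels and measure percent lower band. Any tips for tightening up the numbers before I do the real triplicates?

First check that the lower band is all lipidated. ATG7 and ATP make soluble AMPylated LC3B, which can run with LC3B-II and inflate the percentage. The amount varies, so before adding sample buffer, spin pilot reactions at about 180,000 g for 30 minutes, confirm the liposomes pelleted, and run equal proportions of pellet and supernatant. If the supernatant's lower band is negligible across conditions, keep boiling whole reactions. Otherwise, count only the pellet's lower band, divided by all LC3B in both fractions.

Then measure while the reaction is still rising, because a late endpoint can make quite different rates look identical.

1. Run one pilot time course, say 0, 2, 5, 10, 20, 40 and 60 minutes. Compare initial slopes below roughly 30% conversion, or pick a fixed time in that range. If it is too fast to sample accurately, lower the enzyme concentrations.

2. Make a master mix, prewarm it and start with ATP. Quench straight into SDS buffer, or with excess EDTA on ice if pelleting. Heat all gel samples identically, for example 3 minutes at 95 °C.

3. Check staining linearity with a twofold dilution series of a half-converted reaction. The percentage should stay constant across the loads you use. Around 1 µg of LC3B per lane is a good start.

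4. Get clear background between the bands. A 15% gel usually does it, and adding 6 M urea helps if they crowd together. Keep the lipid load equal, as it can distort this region.

5. Use colloidal Coomassie with fixed staining and washing times, and save unsaturated TIFFs. Apply the same boxes and background subtraction throughout. Total LC3B should stay roughly constant over time, and a drop suggests loss or uneven staining.

6. Include no-ATP, no-ATG3 and no-liposome controls, plus LC3B alone, since clipped LC3B can also run like the lipidated form. No-ATG3 reveals AMPylation, which no-ATP misses. Don't subtract that band, as productive reactions may consume the intermediate.

7. Make the triplicates separate reactions on different days, ideally with independent liposome preparations, and put a reference condition on every gel. Plot the individual values with the mean and SD.

Before starting, freeze enough single-use aliquots of each protein and ATP for the whole series, since ATG7 losing activity can easily look like a real effect. If you need to measure conversion below about 5%, switch to a fluorescent stain such as SYPRO Ruby.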